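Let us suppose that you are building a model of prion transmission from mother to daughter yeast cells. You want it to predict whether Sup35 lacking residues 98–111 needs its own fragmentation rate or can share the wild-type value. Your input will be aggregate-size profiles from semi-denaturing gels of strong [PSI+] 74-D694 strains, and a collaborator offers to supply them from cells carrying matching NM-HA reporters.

Get your size profiles from cells with no reporter. That choice matters more than anything you do in the fitting. This deletion makes aggregates slightly larger, and even one copy of matching NM-HA eliminates the difference. Feed those profiles to your model, and it will have no size evidence for treating the mutant separately.

Ask your collaborator for untagged wild type and mutant, matched for Sup35 level, run together and detected with anti-Sup35. Ask for independent cultures, too. If a tag is essential, request full-length Sup35 with three HA epitopes between M and C, and confirm that it reproduces the untagged shift.

Could you just add a correction for the reporter? You would be guessing at the mechanism. The mutant fragment does bind more chaperones than its full-length counterpart, which might restore fragmentation, but it might equally alter aggregate mass, packing or growth directly. And remember that size alone does not uniquely determine a fragmentation rate. So let the mutant's parameters vary, and fit them to the tracer-free profiles.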